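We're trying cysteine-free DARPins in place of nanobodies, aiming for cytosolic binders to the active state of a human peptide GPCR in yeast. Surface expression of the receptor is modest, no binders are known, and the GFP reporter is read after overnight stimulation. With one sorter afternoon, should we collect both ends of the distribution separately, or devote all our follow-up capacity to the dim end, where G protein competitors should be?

Disulfide formation in the cytosol would be the obvious worry, but your scaffold needs none.

The shakier assumption is that occupying a functional site must lower cellular output. A long-term partner may also help its target fold and travel, and greater numbers can more than compensate for weaker individual performance. With little receptor at your cell surface, a stabilizing DARPin might brighten cells, and a dim-only sort would lose it.

Nanobodies give reason to suspect this. Against the angiotensin receptor's active state, they can multiply agonist-driven output by two to more than ten with no basal rise, apparently by chaperoning. Against adenosine A2A, one abolishes the response. Neither predicts your pair.

Take both ends, in separate tubes. Regrow the bright pool and retain cells that sit at control baseline without agonist. Retransform clones from both pools and titrate agonist alongside an irrelevant DARPin. Once specificity and active-state preference are confirmed, use those binders to position later gates.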